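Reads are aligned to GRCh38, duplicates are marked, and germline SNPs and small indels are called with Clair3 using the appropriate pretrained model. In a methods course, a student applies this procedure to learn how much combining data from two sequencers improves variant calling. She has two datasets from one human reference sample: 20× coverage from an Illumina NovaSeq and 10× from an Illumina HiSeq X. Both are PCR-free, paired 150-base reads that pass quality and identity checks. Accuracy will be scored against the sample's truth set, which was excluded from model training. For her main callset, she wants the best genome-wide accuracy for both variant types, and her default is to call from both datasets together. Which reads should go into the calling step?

Pooling would give her about 30× coverage instead of 20×, so the question is whether anything about the HiSeq X reads would outweigh that gain. At a heterozygous site, the expected support for each allele rises from about ten reads to fifteen. That helps most where coverage happens to dip, and it benefits both SNP and indel genotyping.

The first possible obstacle is the model. Clair3 uses one pretrained model per run, and mixing reads with very different error patterns can make calls worse, particularly for indels, although results on this differ between labs. Here, though, both datasets are Illumina short reads, and the same Illumina model applies to each. The instruments do differ in detection chemistry and quality-score binning, and NovaSeq can produce poly-G tails. Still, both have low error rates dominated by substitutions, and both datasets passed quality checks, so the extra reads should not introduce a kind of error that overwhelms the extra evidence.

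Library preparation could matter if one set brought PCR slippage at repeats, but both are PCR-free. Both also have paired 150-base reads aligned to the same reference, so they should map with similar reliability. The identity checks address the danger of mixing two people's genotypes. Duplicate marking will not erase the gain, because independent fragments rarely share both endpoints at this depth, and 30× is an ordinary depth for the caller.

That leaves whether the scoring could favour one callset unfairly. The same sample's truth set applies whichever reads she uses, and it was excluded from training, so the model has not been fitted to those answers. Any improvement over the NovaSeq data alone will include the effect of greater depth, so it would not show that instrument diversity helps in itself. That affects how she describes the gain, but for the most accurate callset, the added depth is exactly what she wants.

I would expect a modest improvement for both variant types over the 20× data alone, and a larger one over the 10× data. She should keep her default and call from the NovaSeq and HiSeq X reads together, at about 30×, with Clair3's Illumina model.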